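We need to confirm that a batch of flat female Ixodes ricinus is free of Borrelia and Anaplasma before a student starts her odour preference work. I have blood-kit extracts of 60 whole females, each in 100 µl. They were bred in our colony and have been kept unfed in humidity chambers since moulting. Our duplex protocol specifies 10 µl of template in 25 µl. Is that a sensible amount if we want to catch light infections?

Yes, keep the 10 µl. I would advise about 2 µl, with spike failures counted per target across dozens of extracts, if these females had been pulled off animals. Such ticks can cause complete amplification failure even before they swell. Yours are unfed, laboratory-bred adults, which generally amplify normally at your volume, so cutting the template would only sacrifice sensitivity. Run the duplex and read it as usual. Findings do differ among laboratories, so check that both targets appear in an ordinary spiked-extract control.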